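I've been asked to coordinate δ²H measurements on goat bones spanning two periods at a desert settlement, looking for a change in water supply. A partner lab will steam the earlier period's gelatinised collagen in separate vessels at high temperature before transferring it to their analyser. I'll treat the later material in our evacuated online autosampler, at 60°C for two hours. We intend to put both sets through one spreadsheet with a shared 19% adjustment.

Each number we get will combine the goat's own hydrogen with hydrogen swapped in during treatment, and the apparent proportion need not match across procedures. With settings like mine, gelatinised collagen from hyperarid sites shows around 6% exchange. Our partner's hot offline procedure may well give the familiar 17–25%. Results aren't uniform across labs, so neither of us can take a figure on trust.

If mine is 6% and I assume 19%, collagen lying 220‰ above the exchanged hydrogen ends up about 35‰ too high. Since procedure and period coincide, that would look like a change in water supply.

We each need to expose paired aliquots to waters some 1000‰ apart and obtain f = (heavy reading − light reading) / (α × water contrast), stating the fractionation factor α. The goat's value is then (reading − fδe) / (1 − f), with δe = α(δwater + 1000) − 1000.

I'll have both labs run three shared extracts to check that corrected values agree, and replace the spreadsheet's constant with a measured fraction for every bone.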